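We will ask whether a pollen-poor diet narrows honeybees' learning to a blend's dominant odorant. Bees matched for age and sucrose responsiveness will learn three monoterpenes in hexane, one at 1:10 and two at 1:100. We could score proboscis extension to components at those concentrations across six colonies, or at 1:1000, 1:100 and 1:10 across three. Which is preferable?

Reviewer's comment: Diet might alter appetite for the reward, but matching sucrose responsiveness deals with that.

My concern is that the first option could declare a faculty intact from an outcome needing only a little of it. Large partial losses escape such tests. Sea urchin embryos, for instance, still activate skeleton genes when production of a required regulator is cut short, because the first burst is enough.

Here a diminished memory of a minor odorant would probably still trigger extension at 1:100, and you would clear the diet wrongly.

Choose the second option. Training concentrations can conceal unequal learning, and extra colonies cannot recover it. Pilot 1:1000, tenfold below your weakest training level, and verify that separate bees on both diets can learn and discriminate each odorant there. Present that dilution first, and use it for your principal comparison between diets.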